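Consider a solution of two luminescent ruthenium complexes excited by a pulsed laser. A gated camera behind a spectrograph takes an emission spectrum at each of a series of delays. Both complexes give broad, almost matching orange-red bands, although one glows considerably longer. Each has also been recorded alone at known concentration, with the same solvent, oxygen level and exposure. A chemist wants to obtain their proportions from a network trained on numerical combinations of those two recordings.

Let complex k have fraction f_k, initial brightness per concentration b_k(λ), and decay d_k(t), with d_k(0) = 1. After background subtraction, a training example is

M(λ,t) = Σ f_k b_k(λ) d_k(t).

Suppose a real solution gives g(λ)M(λ,t), where g represents a slight distortion such as reabsorption. No single divisor removes g. Since the spectra barely differ, g can mimic a substantial composition change. Synthetic validation always has g = 1 and misses this.

Now divide each wavelength's trace by its own initial height, g(λ) Σ f_k b_k(λ). The distortion cancels, leaving

X(λ,t) = Σ w_k(λ) d_k(t), where w_k = f_k b_k / Σ f_j b_j.

Composition survives in the weights, provided the lifetimes differ. Those weights contain brightness, so references must be combined before division. Small divisors magnify noise, so dim wavelengths must be dropped. Apply one mask and this division to training and measured data alike.

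Distortions specific to one complex do not cancel exactly, and practical evidence is sparse, so test both scalings on solutions of known composition. Clearly different spectra would be worth retaining.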